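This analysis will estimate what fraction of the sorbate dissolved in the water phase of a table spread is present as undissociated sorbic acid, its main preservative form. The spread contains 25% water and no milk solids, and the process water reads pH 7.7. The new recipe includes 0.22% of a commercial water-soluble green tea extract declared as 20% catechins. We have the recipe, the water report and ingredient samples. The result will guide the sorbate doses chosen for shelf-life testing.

The answer depends chiefly on pH, which we will establish from the complete extract. Catechin pKa values near 8 suggest pH 6 to 7, but a commercial powder can bring weakly buffered water to roughly 4.3, possibly because it contains stabilising acid. That expectation has narrow support and needs checking for our lot.

We will first examine the specification for acidulants, carriers and solution pH. We will then dissolve the extract in process water at 8.8 g/L, which is 2.2 g/kg divided by 0.25. We will read the pH before and after adding each candidate dose of potassium sorbate, since sorbate itself consumes acid.

Final values will come from finished spreads and extract-free controls, melted at 80 °C, with the separated water read at room temperature.

We will calculate the undissociated fraction as 1 / (1 + 10^(pH − 4.76)). This gives about 2% at pH 6.5 and about 75% at pH 4.3, so reasoning from catechins could understate it roughly fortyfold. Because sorbic acid also enters the fat, we will assay aqueous sorbate before converting fractions to concentrations.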